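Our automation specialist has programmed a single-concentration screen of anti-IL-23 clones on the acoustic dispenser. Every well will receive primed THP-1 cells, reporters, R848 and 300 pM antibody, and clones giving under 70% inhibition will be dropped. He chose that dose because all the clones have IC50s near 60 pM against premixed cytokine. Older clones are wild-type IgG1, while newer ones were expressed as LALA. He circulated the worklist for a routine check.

This worklist risks discarding the newer clones for their Fc alone. With a Hill slope of one, fractional inhibition is C/(C + IC50), so his dose predicts about 83% if potency carries over.

It will probably carry over only for wild-type clones. Neutralizing cytokine as adjacent cells secrete it appears harder than binding it beforehand, and anchoring on producer CD64 roughly restores the soluble potency. LALA clones lack that help, so plan for IC50s around 600 pM, spanning 300-1,200 pM. A perfectly good one might inhibit by only a third.

Before screening, confirm CD64 expression and titrate one clone in both formats, using twelve threefold dilutions from 120 nM. Run the same series premixed with conditioned medium. This pilot matters because the expected shift comes from a narrow range of conditions. Then dose each format at five times its measured co-culture IC50, provisionally 300 pM for wild type and 3 nM for LALA. Rank clones within each format, or put them all on one Fc before comparing them.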